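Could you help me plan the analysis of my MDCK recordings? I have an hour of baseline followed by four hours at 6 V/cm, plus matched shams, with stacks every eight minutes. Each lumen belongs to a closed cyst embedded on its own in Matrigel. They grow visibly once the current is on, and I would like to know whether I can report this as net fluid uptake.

Lumen volume can misrepresent transport when a field makes an attached monolayer migrate, as happens around domes. Those cultures need their migration stalled before volume is interpreted. Your cysts sit separately in gel, with no surrounding sheet to pull on a rim, so the ordinary analysis applies and no migration inhibitor is needed.

Segment each lumen, divide its volume by its baseline mean, and compare the stimulated curves with the shams. Note any ruptures separately. You can report swelling beyond the sham change as field-induced net fluid uptake.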